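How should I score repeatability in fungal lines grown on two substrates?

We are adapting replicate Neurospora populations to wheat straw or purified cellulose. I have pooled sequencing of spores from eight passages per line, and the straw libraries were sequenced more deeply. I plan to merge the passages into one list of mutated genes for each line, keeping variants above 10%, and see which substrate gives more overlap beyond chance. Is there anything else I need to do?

Each sequencing sample is a snapshot that catches established lineages, variants about to disappear and a few miscalls. Merging eight snapshots accumulates the fleeting calls, and different depths may give your substrates different numbers of them. With overlap measured as J = shared genes / genes in either line, those unique to a line reduce J even when the enduring changes match equally well. A variant need only top 10% once to enter your list, and the chance term for short lists in a large genome is negligible.

So keep your lists, but prepare a stricter set too. Admit a gene only if the same mutation occurs in at least two passages of that line. Two different one-passage mutations don't qualify, and fixation isn't needed.

Calculate the substrate difference in mean J for each set, get P values by reassigning whole lines to substrates, and show both results. Plot the number of excluded genes against substrate and depth. A gap that collapses when the less similar group sheds more genes was probably dilution. One that remains has some further cause.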